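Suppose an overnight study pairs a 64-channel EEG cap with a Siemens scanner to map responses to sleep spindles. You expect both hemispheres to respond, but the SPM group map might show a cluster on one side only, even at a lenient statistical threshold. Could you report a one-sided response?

**Possible fault:** The blank side was never tested. SPM can discard dark cortex, as is known over left parietal cortex with a Philips Intera 3T, 32-channel BrainAmp and SPM8. Your different equipment warrants a whole-brain check.

**Check:** Overlay individual and group masks on anatomy, and match holes to dark patches in mean images.

**Action:** If usable cortex is missing, multiply each sleeper's normalised, smoothed volumes by the group mean image divided by their own, avoiding near-zero denominators, and refit. This is workable, though not shown to outperform changing the mask. Confirm coverage and compare hemispheric temporal signal-to-noise before testing asymmetry.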